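Living cells respond to being prepared, and their response is easily mistaken for their nature. Tissue dissociated for RNA sequencing shows this even on ice, where cells still switch on heat shock genes and a set peculiar to cold. Anyone who treats that sample as an undisturbed baseline credits the animal with expression that began in the tube.

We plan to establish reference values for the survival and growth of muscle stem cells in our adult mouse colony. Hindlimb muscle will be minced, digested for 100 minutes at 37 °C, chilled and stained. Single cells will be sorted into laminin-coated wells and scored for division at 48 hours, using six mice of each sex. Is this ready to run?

The cells spend a long while being extracted alive before anyone measures their supposedly normal behaviour. Whatever extraction provokes will enter the reference values, just as it enters the sequencing baseline. Here survival and growth will read low, and we would attribute that to the colony.

Digestion activates p38 and JNK in these cells within 40 minutes, and their survival and ability to engraft suffer before they ever reach a dish. Chilling afterwards is too late. A sequencer can label the induced RNA and discount it, but we need healthy cells, so amend the plan first.

1. Harvest into buffer with 1 µM SB202190 and 0.25 µM SP600125, and use the same for washes.
2. Raise these to 10 µM and 2.5 µM for digestion, red cell lysis, staining, sorting and collection.
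3. Digest for 20 minutes, transfer released cells to ice-cold inhibitor buffer, and redigest the fragments for 20 minutes.
4. Include a DMSO-only preparation. About twice as many protected cells should have divided by 48 hours.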